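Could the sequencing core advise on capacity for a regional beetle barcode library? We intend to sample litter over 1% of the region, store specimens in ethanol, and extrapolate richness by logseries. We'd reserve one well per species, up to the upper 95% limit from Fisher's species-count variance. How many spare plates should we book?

Your booking rests on an error bar around something mostly unseen. When a formula omits how much was examined, it makes a projection look as secure as a tally. In your case, that means too few spare wells.

Fisher's variance plateaus near α ln 2 (α being logseries diversity), regardless of coverage. At 1%, expect a true standard error three to five times larger, even under a perfect logseries.

Please recalculate from species s, individuals n, sampled area a and regional area A. Fit α from s = α ln(1+n/α), then take ω = aα/n, total S = α ln(1+A/ω), U = S−s, x = a/(a+ω) and X = A/(A+ω). Use Var(S) ≈ U + (U/α−X+x)² × α/(s/α−x).

Provided the model holds, book 1.96√Var(S) wells beyond S, rounded up to whole plates.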